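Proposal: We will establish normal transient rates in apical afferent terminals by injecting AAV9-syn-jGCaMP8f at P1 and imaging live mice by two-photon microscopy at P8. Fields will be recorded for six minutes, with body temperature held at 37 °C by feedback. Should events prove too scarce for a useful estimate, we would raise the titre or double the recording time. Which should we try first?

Review: A chilled pup is the obvious suspect when activity is low, but your temperature control covers that. My concern is that you are counting flashes in tiny structures that have had only a week to accumulate their reporter. When an object yields few photons, its smaller signals sink into the noise, and the analysis scores them as nothing happening. Your virally labelled terminals could therefore be normally active and still give a very low "normal" rate.

With this vector and schedule, expect roughly a tenth of the events seen with transgenic GCaMP6. Weak expression is probably responsible, although it has not been separated from differences in indicator and mouse line.

I would try neither fallback. The shortfall occurs even at the highest available titre, and longer recordings miss the same proportion of events. For a baseline, having enough indicator matters more than having the newest, so move this aim to Snap25-GCaMP6s, or Cre-dependent GCaMP6f with NeuroD1-Cre. Keep your six-minute fields, pool each hair cell's terminals, and merge peaks within one second. You should then average one or two transients per minute per hair cell.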